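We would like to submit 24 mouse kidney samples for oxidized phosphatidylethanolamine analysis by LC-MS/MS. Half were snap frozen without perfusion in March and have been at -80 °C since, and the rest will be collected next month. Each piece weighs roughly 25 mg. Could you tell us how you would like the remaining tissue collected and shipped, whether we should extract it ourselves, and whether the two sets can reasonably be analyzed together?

Please collect the remaining kidneys just as you did in March, without perfusion, and send all 24 as frozen tissue for us to extract together. Pieces of 25 mg should be sufficient.

The sets can reasonably be analyzed together if each contains all your experimental groups, with collection batch included in the statistics. Oxidized PE can form or degrade during storage, even at -80 °C. If March holds one group and next month another, storage and biology cannot be separated, so include animals from every group in the new collection.

1. Match the euthanasia method and kidney region. Perfusing only the new set would change its blood content and lipid profile.
2. Freeze each piece in liquid nitrogen promptly, ideally within a minute of excision, because ischemia alters oxidized lipids. Keep a spare piece if possible.
3. Use labeled, preweighed cryovials without buffer or additives, and store at -80 °C. Do not thaw the March samples to reweigh them.
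4. Ship overnight early in the week with enough dry ice for three days, and confirm the date with us first.
5. Include a list of IDs, groups, weights, collection dates and any thaws.

We would extract with antioxidant and internal standards and run the samples in randomized order. If the batches differ markedly, compare groups within each and give more weight to the fresh set.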